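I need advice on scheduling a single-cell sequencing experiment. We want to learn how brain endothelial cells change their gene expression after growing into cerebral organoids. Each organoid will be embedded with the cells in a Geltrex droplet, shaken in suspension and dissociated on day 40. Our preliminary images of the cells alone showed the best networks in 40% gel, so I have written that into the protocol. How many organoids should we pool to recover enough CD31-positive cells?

Move to 80% gel before estimating yield, because even 60% droplets break easily and can shed the cells you need. Poor networks in gel alone do not exclude 80%, since the degrading droplet delivers cells to the organoid, where they connect. Use 20 µL of Geltrex and 5 µL containing 50,000 cells per organoid. Evidence for this concentration is limited, so run a shaken pilot, check droplet survival and confirm ingrowth in sections. Then divide your target cell count by the CD31-positive cells recovered per organoid, and add spares.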